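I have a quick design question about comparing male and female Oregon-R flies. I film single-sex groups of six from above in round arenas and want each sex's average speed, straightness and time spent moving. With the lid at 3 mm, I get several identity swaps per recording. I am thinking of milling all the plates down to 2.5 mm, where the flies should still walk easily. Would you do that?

Every track comes from a fly reacting to the space around it, including the lid. Low lids can distort walking more in females, probably because they are larger, and so mimic a sex difference. Stay at 3 mm. It is not proven ideal, but you should not trust 2.5 mm without piloting both sexes at both heights. Treat each recording's six-fly average as one observation, which largely tolerates swaps, and verify that by correcting a few recordings. Report the wall zone and centre separately, since overall averages can hide effects.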